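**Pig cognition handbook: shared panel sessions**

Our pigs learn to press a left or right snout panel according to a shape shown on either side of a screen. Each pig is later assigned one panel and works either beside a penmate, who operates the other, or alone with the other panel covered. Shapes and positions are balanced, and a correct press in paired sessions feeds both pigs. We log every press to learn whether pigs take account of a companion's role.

The usual approach is to subtract incompatible from compatible accuracy and call the effect social if it vanishes alone. However, a pig trained only to choose may press its remaining panel on every trial. It then scores 50% at both compatibility levels, forcing a zero that can even produce a significant interaction with condition.

1. **Check withholding before subtracting anything.** This matters most. For every pig and condition, tabulate absolute accuracy and response rates to its own shape (H) and the other shape (F). With equally frequent shapes, accuracy = (H + 1 − F)/2. If both rates approach one, the control is uninformative. Pigs that already withhold selectively need no retraining.
2. **Teach go/no-go with central shapes.** Central presentation keeps side out of the lesson. Begin with forced-correct trials, then allow errors, rewarding correct presses and correct waiting.
3. **Extend the wait gradually.** Go from about one second to the full test window, requiring 80% correct in two consecutive 40-trial blocks before each increase, so that withholding lasts a whole trial.
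4. **Refresh before each session.** Require eight correct out of ten, and confirm that H clearly exceeds F during testing, because the skill can lapse.
5. **Test alone with and without rewards for withholding.** Counterbalance the order. The rewarded version matches being fed for a penmate's correct press.
6. **Compare effects with a binomial mixed model.** Include compatibility, condition and their interaction. Ideally, collect every condition after training so that experience is comparable.

A solo effect shows that no penmate is needed to produce it. An effect confined to pairs still requires a matched nonsocial control, since a penmate is also a spatial landmark. If withholding failed and retesting is impossible, report that the data cannot establish co-representation, although pigs may still be capable of it.

Evidence for retraining is thin, earlier training may carry over, and laboratories report mixed results. Compare your own pigs' response rates and effects before and after training.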